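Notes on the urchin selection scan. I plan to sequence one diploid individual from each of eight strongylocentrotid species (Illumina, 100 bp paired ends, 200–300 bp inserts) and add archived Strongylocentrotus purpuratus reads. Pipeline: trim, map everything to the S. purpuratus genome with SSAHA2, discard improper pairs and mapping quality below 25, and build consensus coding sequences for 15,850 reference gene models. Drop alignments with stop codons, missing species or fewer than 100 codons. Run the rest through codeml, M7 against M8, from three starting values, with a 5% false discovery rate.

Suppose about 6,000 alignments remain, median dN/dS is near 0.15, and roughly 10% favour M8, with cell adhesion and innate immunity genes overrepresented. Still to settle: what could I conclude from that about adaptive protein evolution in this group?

If this scan misled me despite passing every filter, I would suspect the consensus step. Mapping quality flags ambiguity between copies present in the reference. Duplicates found only in another species can map confidently, in proper pairs, to one gene, producing a blended sequence without stop codons. Codeml would treat those differences as substitutions at one locus.

Blending would have to mislead hundreds of tests to explain all 600 hits, which seems unlikely, since many paralogs are themselves constrained. But a few dozen could create the enrichment, and urchin immune and adhesion genes are especially rich in duplicates and repeated domains. Neither a median dN/dS of 0.15 nor false discovery control excludes that.

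I also know that M8 can win by accommodating neutral sites, so favouring it needn't mean dN/dS exceeds one.

I could conclude that purifying selection dominates this conserved, mappable subset, with about 600 candidates that probably include real adaptation. I couldn't yet claim that 10% evolved adaptively, or that immunity and adhesion are preferred targets. I would first remove genes with excess depth, excess heterozygosity or more than two haplotypes per individual, test M8 against M8a, and repeat the enrichment against the retained genes, accounting for length.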